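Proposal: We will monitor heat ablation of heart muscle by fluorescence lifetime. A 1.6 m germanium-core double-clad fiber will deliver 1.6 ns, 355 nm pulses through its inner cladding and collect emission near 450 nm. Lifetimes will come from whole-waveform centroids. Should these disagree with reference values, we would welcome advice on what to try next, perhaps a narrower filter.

Review: You illuminate a second material that shares the target's channel, so its behaviour can be mistaken for the target's. In silk gels containing tissue matrix, for example, the matrix dims during crosslinking, possibly by oxidation, making the fluorescent reaction look weaker. Your second material is the fiber. Its early light will shorten apparent lifetimes, and mere changes in tissue brightness could mimic heat damage.

A narrower filter won't separate them, because the spectra overlap. Use timing from the outset. Under cladding launch, the fiber emits mainly near its input, and the muscle's pulse arrives a 16 ns round trip afterward. Analyse only from the intervening valley through five to seven lifetimes. Please show that saline is flat in this gate, and verify an independent dye standard.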